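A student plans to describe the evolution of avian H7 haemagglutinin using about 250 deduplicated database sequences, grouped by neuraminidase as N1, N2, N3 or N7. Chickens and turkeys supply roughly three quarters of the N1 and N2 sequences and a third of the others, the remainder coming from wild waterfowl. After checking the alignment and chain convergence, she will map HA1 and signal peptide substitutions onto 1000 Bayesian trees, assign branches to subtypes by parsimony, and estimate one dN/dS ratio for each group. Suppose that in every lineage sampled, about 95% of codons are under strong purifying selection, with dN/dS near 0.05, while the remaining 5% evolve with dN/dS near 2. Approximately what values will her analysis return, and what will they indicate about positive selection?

A single dN/dS ratio averages over all the codons analysed. Assuming similar synonymous rates in the two classes of site, the expected value is approximately (0.95 × 0.05) + (0.05 × 2) = 0.1475, or about 0.15.

The uneven host sampling deserves a thought, since the N1 and N2 groups are richer in poultry viruses and may also differ in their share of highly pathogenic strains. This could create an apparent subtype effect if selection differed between those kinds of virus. Here, however, every lineage has the same proportions of sites and the same ratios, so any mixture of hosts or pathotypes has the same expected average. For the same reason, assigning some branches to the wrong subtype will not push the groups apart. Using 1000 trees captures phylogenetic uncertainty, but does nothing to undo the averaging across codons.

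That averaging determines the interpretation. The positively selected 5% of codons contribute about two thirds of the nonsynonymous substitutions, yet the constrained majority holds the overall ratio far below 1. A value of 0.15 could equally arise from moderate constraint at every site, and distinguishing the two requires estimates that vary among codons.

She should therefore obtain roughly 0.15 for each of N1, N2, N3 and N7, with overlapping intervals and only sampling differences. These values will indicate predominantly purifying selection and give no evidence of positive selection, even though it is acting on 5% of codons in every group.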